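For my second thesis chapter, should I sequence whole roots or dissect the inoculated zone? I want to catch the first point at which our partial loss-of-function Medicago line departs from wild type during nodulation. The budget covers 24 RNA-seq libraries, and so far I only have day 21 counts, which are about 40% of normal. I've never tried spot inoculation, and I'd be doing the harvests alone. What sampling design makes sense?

Dissect the inoculated zone, since whole roots dilute the early response. You can skip spot inoculation by marking each root tip on the plate, flood inoculating, and later cutting about 1 cm either side of the mark.

1. Run a microscopy pilot first, because day 21 counts can't tell you when the defect starts. Score infection threads and primordia with marked rhizobia on ten roots per genotype at days 2, 3, 5 and 7. If you use Sinorhizobium meliloti 1021, pilot the more compatible S. medicae WSM419 alongside. In A17, 1021 can exaggerate a weak allele's early delay even when wild type is on time. Your line may differ, but if the timing shifts, I'd sequence with WSM419 and state the result for that strain.
2. Sequence two genotypes in four conditions with three replicates. I'd use three inoculated times and one mock matched to the earliest. Days 1, 2 and 4 are a reasonable default, shifted so that two precede the first visible difference.
3. Pool 15 to 20 segments per library, freezing them as you cut, and test RNA yield beforehand.
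4. Grow each replicate as a separate complete batch, which keeps solo harvests to four samples at most. Harvest at the same hour and alternate genotypes.
5. Test the genotype by condition interaction, with batch in the model.

The single mock leaves later changes partly confounded with root age. If the pilot gives a clear window, use two times with matched mocks instead. Spot inoculation is worth learning only if the defect lies in the first cortical divisions, where precise position matters most.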